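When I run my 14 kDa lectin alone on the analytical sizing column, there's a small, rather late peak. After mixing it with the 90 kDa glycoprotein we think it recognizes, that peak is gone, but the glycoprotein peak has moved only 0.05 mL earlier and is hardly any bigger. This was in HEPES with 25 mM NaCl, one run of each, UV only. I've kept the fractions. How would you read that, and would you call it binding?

I'd call it suggestive, but not yet binding. The lectin has gone somewhere, and it could either be travelling with the glycoprotein or have been lost to the column or tube.

Binding fits what you see. Adding 14 kDa to 90 kDa would barely move the peak, especially for a bulky glycoprotein, and a small lectin peak would add little absorbance. But 0.05 mL is within ordinary variation for single runs, so the shift is not evidence on its own. The small, late peak also suggests that the lectin interacts with the resin, either electrostatically at 25 mM NaCl or by recognizing the dextran or agarose matrix. If so, its recovery may be erratic. The remaining possibility is that it precipitated on mixing, since multivalent lectins can crosslink glycoproteins.

Your fractions are the quickest test. Run SDS-PAGE across the glycoprotein peak, the void and the lectin's usual position, alongside the input and the matching fractions from the glycoprotein-only run. Use a gel that resolves 14 kDa, and either silver stain or concentrate the fractions with TCA, because the lectin band will be faint. A band that rises and falls with the glycoprotein means they travel together. If it is absent everywhere, suspect adsorption or precipitation, and spin a fresh mixture to check the pellet.

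Then repeat both single proteins and the mixture in duplicate at 150 mM NaCl, since such low salt also encourages nonspecific association between proteins. Keep injection volumes identical, use about 10 to 20 µM glycoprotein with a twofold to threefold excess of lectin, and compare integrated areas. Include 1 to 2 mM calcium if the lectin needs it.

The best specificity control is a run with 50 to 200 mM of its cognate sugar in both sample and buffer. If the lectin co-elutes at physiological salt and that sugar releases it, while an unrelated sugar doesn't, I'd call it binding. If it keeps sticking to the column, switch to BLI or ITC.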